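Sorbitol is used to impose osmotic stress on yeast, and is normally well tolerated. Combined with mating pheromone, it kills far more cells than potassium chloride does, for unknown reasons. Dead cells distort fluorescent readouts, making the stress and mating responses seem mutually exclusive.

Two apparently interchangeable preparations can thus differ in how much they harm the cells, and the harm can resemble a finding.

Exercise.

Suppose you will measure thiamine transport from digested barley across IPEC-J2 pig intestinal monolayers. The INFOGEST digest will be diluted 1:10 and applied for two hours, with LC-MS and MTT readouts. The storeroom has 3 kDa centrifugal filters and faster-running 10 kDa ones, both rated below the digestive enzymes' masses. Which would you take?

Solution. The filters, like the two osmotic agents, do the same nominal job but may leave the cells in different states. A leaky monolayer would exaggerate thiamine absorption. Unlike the yeast problem, this one could escape a viability test.

In human Caco-2 monolayers, 10 kDa filtrate at 1:10 can sharply reduce electrical resistance while MTT looks normal, and 3 kDa filtrate generally preserves it. Laboratories do not all agree, and pig cells may differ, so choose 3 kDa provisionally. Confirm that thiamine survives filtration, then expose spare monolayers to barley and water digests for two hours. Viability and the after-to-before resistance ratio should each reach 80% of medium-only values. If either falls short, dilute further.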